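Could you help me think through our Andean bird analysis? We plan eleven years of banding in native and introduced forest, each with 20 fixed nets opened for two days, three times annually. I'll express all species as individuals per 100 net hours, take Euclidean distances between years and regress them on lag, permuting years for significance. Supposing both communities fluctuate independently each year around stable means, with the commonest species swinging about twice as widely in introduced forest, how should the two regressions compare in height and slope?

Let's start with what goes into one distance. We subtract each species' capture rate in one year from its rate in another, square the differences, add them and take the root. If years are independent around stable means, the expected squared distance is twice the sum of the species' variances. Lag appears nowhere in that expression, so wider swings raise the line without tilting it.

Now we can ask what the nets miss. Rare species will flicker in and out of the catch, but we are using untransformed rates. A change from zero to one bird contributes one squared unit before scaling for effort, while a common species changing by twenty contributes four hundred. We would need a great many rare species, or very steady common ones, for that flicker to dominate. It should add a modest floor to both lines, with no trend.

What else does the handling do? Nets catch birds, but they can also teach avoidance, and a progressive fall in catchability would make distant years look different. With only two days per visit and months between visits, avoidance should mostly act within a session and similarly each year. Bands just identify individuals, provided we count each bird once per year, including those banded earlier. Dividing by net hours rescales both habitats alike at equal effort.

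So we expect two roughly flat regressions, with the introduced forest higher. If its commonest species swing twice as widely in absolute capture rate and dominate the variance, its line will be nearly twice as high, with sampling noise and the other species pulling the ratio somewhat below two. Permuting whole years handles the dependence among the 55 pairs, and should usually find neither slope significant. The height difference means greater year-to-year variability, without directional change.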